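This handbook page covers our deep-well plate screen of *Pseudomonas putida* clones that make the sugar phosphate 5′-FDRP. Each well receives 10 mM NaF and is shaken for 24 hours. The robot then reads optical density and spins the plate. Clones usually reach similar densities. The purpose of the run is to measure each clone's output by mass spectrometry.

Most 5′-FDRP in these cultures ends up in the medium, despite its charge.

1. Transfer supernatants to a fresh plate and assay them against submicromolar standards, because pellets alone can make good clones look inactive.
2. Assay washes and pellets too, using spikes to measure handling losses.
3. Sum concentration × volume ÷ recovery across fractions, then divide by biomass so that clones are comparable.
4. Compare propidium iodide staining per cell density in NaF, equimolar NaCl, and untreated wells, because normal growth can conceal fluoride damage. Staining cannot exclude export.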